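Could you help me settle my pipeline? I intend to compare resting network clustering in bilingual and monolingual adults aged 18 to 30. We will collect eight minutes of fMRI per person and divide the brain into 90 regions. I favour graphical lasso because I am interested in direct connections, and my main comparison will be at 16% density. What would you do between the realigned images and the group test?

Regress the global signal out of every regional series before you fit anything. Without that step, in young adults mapped with 90 regions, sparse graphs like yours stay tied to head motion despite 24 motion regressors. The dependence is prominent from about 5% to 25% density, so a more fidgety language group could appear differently organized. Entering the global signal as its own node does nothing to reduce it, while prior regression does reduce it.

Use either the region mean or the voxel mean. Also regress out linear and quadratic drift, white matter, cerebrospinal fluid and the Friston 24 terms, and filter to 0.01–0.1 Hz. Tune each participant's penalty to densities of 2–50% in 2% steps.

Next, repeat everything without global regression. In each version, correlate clustering at 16% with mean framewise displacement across participants. For any dependence left over, group-level motion covariates are worth trying, though their benefit has yet to be shown for graphical lasso.

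Weaker motion correlations cannot tell you which network is truer. Present both bilingual–monolingual contrasts, each beside its motion correlation, and say whether they agree.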